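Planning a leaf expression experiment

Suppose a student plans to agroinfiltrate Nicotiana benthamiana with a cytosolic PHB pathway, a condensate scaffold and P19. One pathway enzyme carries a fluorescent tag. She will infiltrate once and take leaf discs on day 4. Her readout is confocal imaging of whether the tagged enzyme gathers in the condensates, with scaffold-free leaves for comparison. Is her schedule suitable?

Yes, it is. Early sampling becomes a problem when the readout is PHB itself, because a working cytosolic pathway can show no detectable polymer on days 3–5. Such experiments call for re-infiltration on day 5 and harvest on day 13. This student is asking where a fluorescent protein sits, which requires no polymer at all. Reporter expression peaks on days 3–5 after one infiltration, so extra treatment would only add time and work. She should infiltrate once and image on day 4 as planned.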